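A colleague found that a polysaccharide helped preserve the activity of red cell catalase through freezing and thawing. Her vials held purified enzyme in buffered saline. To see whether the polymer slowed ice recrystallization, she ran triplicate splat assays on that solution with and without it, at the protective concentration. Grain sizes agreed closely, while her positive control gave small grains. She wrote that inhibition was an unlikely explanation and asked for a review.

Her reading is sound. A negative splat assay can mislead when an additive is tested without cells and then used to freeze a cell suspension, since cells may bring out inhibition. That situation calls for comparing additive plus cells with buffer plus cells as well. Her vials, however, contain purified enzyme, so she has already assayed the mixture she freezes. Adding red cells would tell her nothing about those vials. She should report no detectable inhibition at this concentration under her assay conditions and go on to examine other explanations.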